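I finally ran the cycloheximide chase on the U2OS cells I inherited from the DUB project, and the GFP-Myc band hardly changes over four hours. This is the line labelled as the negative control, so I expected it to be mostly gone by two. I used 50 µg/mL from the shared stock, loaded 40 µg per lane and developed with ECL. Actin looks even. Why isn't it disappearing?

My first bet is a saturated blot, since 40 µg of lysate with an overexpressed protein can easily hide decay on ECL. Check the band's size before repeating anything, though. GFP fused to c-Myc runs around 85 to 95 kDa. A band near 30 kDa suggests free GFP or GFP with a Myc epitope tag, both very stable, and the latter could well be what "negative control" meant.

If the size is right, I'd consider these in order:

1. The signal is saturated. Rerun your lysates at 5 to 10 µg, alongside half, quarter and eighth loads of time zero, using short exposures on a digital imager. The dilutions must fade proportionally for the chase to be readable. Check loading by total protein stain, because actin probably saturates too.

2. The cycloheximide isn't working. Probe the same lysates for endogenous c-Myc, around 60 kDa, or MCL1. Both should fall substantially within two hours. If neither does, make a fresh 50 mg/mL stock in DMSO. Your 50 µg/mL dose is normally enough.

3. The fusion really is stable. Native Myc has a half-life of about 20 to 30 minutes, but tagging and overexpression can extend it. This fits if endogenous Myc disappears while the fusion persists. Lower the expression or switch to a small tag such as HA.

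4. The line isn't what you think. It could carry a stabilizing mutation such as T58A, or an active DUB construct. Check the plasmid records, sequence the insert and thaw an early vial if anything disagrees. If the control is a dead DUB fused to a GFP nanobody, tight binding may protect GFP-Myc without catalysis, so compare with cells expressing GFP-Myc alone.

The quickest test is that one lighter gel probed with an antibody that detects endogenous c-Myc, so you see both forms together. If you need another chase, use fresh drug, collect at 0, 15, 30, 60, 120 and 240 minutes, and run parental U2OS alongside. Include a 120 minute sample with cycloheximide plus 10 µM MG132 to confirm that any loss is proteasomal.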